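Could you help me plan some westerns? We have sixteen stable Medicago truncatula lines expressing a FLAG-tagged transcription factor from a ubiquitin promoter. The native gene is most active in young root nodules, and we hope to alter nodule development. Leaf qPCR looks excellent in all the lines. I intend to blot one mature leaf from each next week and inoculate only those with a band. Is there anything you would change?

Inoculate before you select. Leaves can degrade a factor despite abundant RNA, so your plan could eliminate useful lines. First blot young nodules beside leaves from a few lines, including wild-type samples of both. Nodules are the best guess, though this pilot must confirm it. Then screen everything at one age in whichever tissue works.

If leaves are blank, incubate their protoplasts with 50 µM MG132 or DMSO, sampling at zero, two and four hours. An inhibitor-dependent band suggests proteasomal destruction. The cells must be alive, because inhibitor added during grinding comes too late.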